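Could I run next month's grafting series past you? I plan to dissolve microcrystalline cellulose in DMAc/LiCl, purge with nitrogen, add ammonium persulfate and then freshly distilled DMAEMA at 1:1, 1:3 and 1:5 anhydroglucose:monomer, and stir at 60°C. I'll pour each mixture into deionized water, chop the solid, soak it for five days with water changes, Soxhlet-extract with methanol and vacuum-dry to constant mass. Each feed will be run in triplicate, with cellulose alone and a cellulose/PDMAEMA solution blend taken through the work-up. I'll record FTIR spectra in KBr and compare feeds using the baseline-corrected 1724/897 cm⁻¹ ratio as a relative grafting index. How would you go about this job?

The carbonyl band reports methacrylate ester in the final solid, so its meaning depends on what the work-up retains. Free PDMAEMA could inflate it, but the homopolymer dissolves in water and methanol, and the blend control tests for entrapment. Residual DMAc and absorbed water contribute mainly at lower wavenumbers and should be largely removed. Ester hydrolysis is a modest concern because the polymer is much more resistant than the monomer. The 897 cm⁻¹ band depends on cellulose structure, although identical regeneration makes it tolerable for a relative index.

Could any ungrafted polymer be in a form that washing cannot remove? That can happen when a divinyl crosslinker or irradiation ties PDMAEMA into gel particles. Cellulose then precipitates around them, and their ester band survives any extraction, so they have to be removed before water is added. Here the only monomer is freshly distilled DMAEMA, with one polymerizable double bond, and there is no crosslinker or irradiation. The homopolymer should remain soluble, and the blend will show whether soaking and Soxhlet extraction clear it from regenerated cellulose.

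Very heavily grafted chains might be lost to the washes, but persulfate grafting is usually modest, and the index describes the isolated product, recovered identically at each feed. That possibility does not justify a different work-up.

The series should go ahead as planned, with direct precipitation into water. With the extracted blend close to cellulose alone at 1724 cm⁻¹, the triplicate ratios can reasonably be compared as a relative grafting index.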